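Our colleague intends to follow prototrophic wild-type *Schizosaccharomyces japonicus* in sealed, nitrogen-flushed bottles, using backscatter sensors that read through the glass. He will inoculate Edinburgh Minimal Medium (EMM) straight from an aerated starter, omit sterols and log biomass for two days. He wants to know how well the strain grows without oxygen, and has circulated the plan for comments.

A backscatter trace rises whenever cells accumulate, including during the few divisions that even an oxygen-requiring yeast completes after leaving air. It stays flat when the medium fails to support them. His design could therefore mislead in either direction.

*S. japonicus* does grow without oxygen or supplied sterols, and near-aerobic rates are attainable in EMM at 37 °C. However, experience across laboratories ranges from that to outright failure in anaerobic EMM, a discrepancy still unexplained.

He should first run replicate trial bottles at his working temperature, in EMM and yeast extract with supplements (YES). Each overnight starter goes into an anaerobic preculture of the same oxygen-purged medium, which seeds the monitored bottles at the close of exponential phase. He should include aerated EMM, plus viable *S. pombe* passaged anaerobically in both media. Persistent *S. pombe* growth requires an oxygen check and a rerun.

Should *S. japonicus* fail in several conditions, he must inspect strain, media and apparatus. If growth persists in anaerobic EMM, he can keep it. If that condition alone fails, even before passage, he should fill his bottles with YES.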